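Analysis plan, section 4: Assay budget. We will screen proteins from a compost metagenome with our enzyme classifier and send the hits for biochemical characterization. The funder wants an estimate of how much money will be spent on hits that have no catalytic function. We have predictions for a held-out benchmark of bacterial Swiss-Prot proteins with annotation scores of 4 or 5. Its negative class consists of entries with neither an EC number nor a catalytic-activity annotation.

The raw false-positive rate could exaggerate wasted spending, because even richly annotated negatives may include enzymes. We will first grade every negative, blind to predictions, using current names, families, Gene Ontology terms and cautions. The grades will be enzyme (explicit catalytic annotation), likely enzyme (name or family evidence, excluding pseudoenzymes, inhibitors and noncatalytic subunits), nonenzyme (recognized noncatalytic role, no catalytic evidence) and uncertain. We will compare fractions flagged, reading enrichment in the enzyme grades as a sign of mislabeling. Budget scenarios will use the nonenzyme rate with and without uncertain entries, since clear nonenzymes may be easier to reject.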